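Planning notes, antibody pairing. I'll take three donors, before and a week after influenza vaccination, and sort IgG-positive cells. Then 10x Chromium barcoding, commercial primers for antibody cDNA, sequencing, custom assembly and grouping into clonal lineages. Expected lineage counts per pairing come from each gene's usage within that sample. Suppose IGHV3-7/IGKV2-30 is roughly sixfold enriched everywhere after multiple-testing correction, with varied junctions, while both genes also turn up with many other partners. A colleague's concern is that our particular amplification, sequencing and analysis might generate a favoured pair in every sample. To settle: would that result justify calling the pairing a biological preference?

Let's ask what an artefact would have to do. Suppose our primers recover IGHV3-7 three times too well and IGKV2-30 twice too well. We would see six times as many of that pair, but each gene's measured usage would rise too, and the expected count would rise with it. Gene-by-gene bias largely cancels. To survive our calculation, recovery of one chain must depend strongly on the identity of its partner. The chains are separate transcripts linked by a droplet barcode, so we have no good mechanism for a sixfold effect. Consistently miscalling a gene would mostly just relabel it.

Next we can consider false pairs from doublets, ambient RNA or contamination. Random mixing pulls pairings towards independence. A leaky plasmablast or contaminating antibody could favour one pair, but it would repeat the same junctions and collapse into very few lineages. We instead have varied junctions in three donors, with both genes pairing freely elsewhere.

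Finally, our custom grouping could split one expanded, hypermutated clone into several lineages. To explain this result, it would have to inflate the same pair about sixfold in every donor, even before vaccination. That is unlikely, and a quick look at junction lengths and J genes would expose it.

So yes, we would be justified in calling this a biological pairing preference in these donors' IgG-positive cells. Its presence beforehand means this vaccination did not create it. We should leave open whether it arises from chain compatibility, developmental selection or earlier antigen exposure.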